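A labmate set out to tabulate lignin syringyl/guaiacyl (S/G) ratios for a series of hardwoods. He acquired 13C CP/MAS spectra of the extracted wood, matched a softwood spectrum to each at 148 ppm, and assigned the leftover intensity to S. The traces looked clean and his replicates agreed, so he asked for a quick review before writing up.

Consistent replicates cannot reveal a shared bias. Softwood subtraction preserves approximate rankings, yet shrinks both the ratios, by around half, and their spread. The template's own 153 ppm shoulder probably erases some S.

He should model S at 153 ppm and G at 148.5 and 146.5 ppm, settle the peak parameters on one spectrum, and thereafter adjust amplitudes alone. Dividing S area by total G area gives values much more consistent with HSQC and pyrolysis mass spectrometry. Reports from other laboratories are mixed, so he should cross-check a subset by HSQC.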